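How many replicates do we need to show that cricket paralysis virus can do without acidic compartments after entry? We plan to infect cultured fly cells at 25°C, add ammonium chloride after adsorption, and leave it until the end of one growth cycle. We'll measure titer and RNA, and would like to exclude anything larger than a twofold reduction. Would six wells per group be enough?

Before counting wells, notice that one long exposure is standing in for a test of every stage it covers. Living systems often respond less to a sustained challenge than to a fresh one. Female fruit flies kept in cold, short days nearly stop carrying yolky eggs at three weeks, then resume without rewarming, probably because the arrest weakens.

Your cells might similarly be less affected by the time replication peaks. Six wells would then agree nicely and still understate the sensitivity.

Unchanged yield under continuous inhibitor can't establish dispensability. With a related virus, a dose that is nearly harmless from the start sharply cuts titer and RNA when first given during exponential growth. For yours that is only a suspicion, so test it. Measure a synchronized growth curve, then divide your wells among additions after adsorption, before the rise, midway, at its end and on the plateau. Harvest together with matched controls, confirm neutralization, and use the scatter in log titers to choose replication for each start time.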